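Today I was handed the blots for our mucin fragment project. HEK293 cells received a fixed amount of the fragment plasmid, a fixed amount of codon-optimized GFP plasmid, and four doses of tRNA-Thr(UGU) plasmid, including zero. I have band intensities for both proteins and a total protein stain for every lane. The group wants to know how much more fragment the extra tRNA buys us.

My instinct is to divide by GFP, since its threonines are nearly all ACC, which is conventionally assigned to another tRNA. But tRNA-Thr(UGU) is scarce in these cells, and adding it can lift even optimized GFP. If GFP doubled, the ratio would halve our apparent fold change. Decoding rules cannot tell me that a control is neutral.

I will divide each fragment band by its lane's total protein, then divide that by the corresponding zero-dose value. GFP gets the same calculation as a second result. Since the stain ignores delivery, I will average independent transfections.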